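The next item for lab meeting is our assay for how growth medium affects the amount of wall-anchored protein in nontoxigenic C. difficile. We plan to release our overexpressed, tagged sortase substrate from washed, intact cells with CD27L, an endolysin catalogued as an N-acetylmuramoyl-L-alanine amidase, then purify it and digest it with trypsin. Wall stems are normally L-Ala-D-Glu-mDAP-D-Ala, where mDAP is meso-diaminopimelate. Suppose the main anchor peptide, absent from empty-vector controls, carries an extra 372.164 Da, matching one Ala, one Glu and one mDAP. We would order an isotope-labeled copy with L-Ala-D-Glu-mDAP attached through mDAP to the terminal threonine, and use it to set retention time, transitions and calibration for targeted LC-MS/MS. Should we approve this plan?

Your mass assignment adds up: Ala, Glu and mDAP residues contribute about 71.037, 129.043 and 172.085 Da. Absence from the empty-vector control makes an unrelated background peptide unlikely, and mDAP points strongly to peptidoglycan. But mass gives composition, so the question is whether another piece of the stem would fit equally well.

One would. The stem has alanine at both ends, so L-Ala-D-Glu-mDAP and D-Glu-mDAP-D-Ala have identical formulas, and both retain the mDAP that attaches to threonine. Better mass accuracy cannot separate them.

Does the enzyme settle it? An amidase acting on your normal stem should leave all four residues, adding about 443.201 Da. Your structure therefore also requires loss of D-Ala. That is plausible, since C. difficile is known for extensive L,D-transpeptidation and stem remodeling. However, a single cut between L-Ala and D-Glu would both release the protein and produce the other isomer. That could happen if CD27L cuts differently from its catalogue description, or if a native wall hydrolase acts during the incubation. Washing need not remove such enzymes. I would not claim the alternative is correct, but the annotation is too little to exclude it.

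Would the wrong standard matter? The isomers would share a precursor and many fragments from the tryptic backbone, so some transitions would appear to confirm your assignment. Yet retention and fragment yields could differ. You might schedule acquisition around the wrong peak, miss the real one or miscalibrate it, and that would carry into the comparison between media.

Fortunately, their connectivity differs in a way you can test on the material you will already have. In your structure alanine is attached to glutamate, so fragmentation can remove Ala-Glu together while leaving mDAP on the peptide. In the alternative, glutamate can leave while alanine stays on mDAP. Because sequential losses can blur that distinction, labeling free amines first would show more securely whether the branch begins with Ala or Glu.

I would hold the order, run that derivatized MS/MS on the native anchor peptide, and approve synthesis of whichever isomer it supports.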